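## A "neutral" insert can shift splicing

In human 293T cells, short control inserts placed between a minigene's competing 5′ or 3′ splice sites disagree with one another. Even a published control, screened against exonic enhancers and silencers, can suppress the intron-proximal 5′ site. As your only baseline, it can make real suppressors look inactive and inert inserts look like enhancers.

When such a control contains a conserved intronic motif, that motif is the likely cause, since most tested motifs of this kind suppress the proximal site. The match could be incidental, however, with uncataloged silencers, cloning junctions or RNA structure responsible instead. Controls without a known motif also deviate, in either direction in the 3′ reporter.

## Build the baseline from a panel

This procedure is workable and exposes disagreement among controls, though it isn't shown to give more accurate calls.

1. Choose six to nine unrelated, length-matched controls.
2. Screen them against exonic enhancers, exonic silencers and conserved intronic motifs of five to seven bases, including every member of each motif family. Screening cloning junctions is a cheap extra precaution.
3. Transfect controls and candidates together in triplicate, and calculate distal use as distal / (distal + proximal).
4. Drop any control that both matches a motif and shifts splicing as predicted, and report doing so. A match alone doesn't guarantee activity. Keep unexplained outliers visible.
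5. Compare candidates with the remaining controls' average by a t test at p < 0.01. Controls themselves can pass this test, so also judge effects against the spread among control sequences.
6. Repeat the comparison against the most suppressive remaining control. This is stricter but may lose weak suppressors.

## Check a control you already use

Transfect it in triplicate beside six screened panel inserts and a known suppressor, using your reporter and cells. If the suppressor doesn't clearly raise distal use, troubleshoot and repeat. Keep your control if it lies near the panel's center and the panel's spread is much smaller than the effects you are calling. Otherwise, treat earlier calls as unresolved and retest those candidates beside the panel. This detects bias and scatter, but not their cause.

## When one control is enough

How often published controls are active isn't established, nor is whether the problem extends to other cells, positions, exon-skipping reporters or native genes.

One shared control is enough for ranking inserts within an experiment, because its offset cancels. To ask whether a point mutation changes splicing, compare with the unmutated insert. To call an insert active or inactive, use a panel unless your control has passed the check in the same reporter, position and cells.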